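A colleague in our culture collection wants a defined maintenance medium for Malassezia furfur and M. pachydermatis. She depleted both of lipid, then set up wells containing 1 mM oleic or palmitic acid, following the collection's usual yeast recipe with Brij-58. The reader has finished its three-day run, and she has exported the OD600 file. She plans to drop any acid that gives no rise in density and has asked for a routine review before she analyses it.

A quick reading of this plate would probably reject two perfectly usable fatty acids. Starved cells of these species fail to grow on either one in Brij-58, despite its success with Saccharomyces synthase mutants. Nobody knows whether it inhibits the cells or fails to deliver the lipid, but diluting it is no remedy. Older recipes that gave slight growth offer little reassurance, because lipid may have travelled with the inoculum.

She should repeat the run in 1% Tergitol NP-40, which permits efficient growth on both acids and supports none by itself.

1. She should dissolve each acid at 5–10 mM in warmed 10% Tergitol and filter it. Nonidet P-40 is not the same reagent. The palmitic stock must be rewarmed on the day.
2. Fresh colonies from modified Dixon agar should go into water containing no Tween, which would itself feed them.
3. Her starvation step should stay. The cells need three days of shaking at 33°C, at about 5 million per ml, in minimal medium free of both lipid and detergent.
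4. Stock and cells should each be diluted tenfold into minimal medium, for a total of 150 µl per well.
5. Both carriers should appear with and without palmitic acid before she settles on a recipe. Only one strain of each species underlies this advice, and the evidence against Brij is thinner for M. pachydermatis.
6. She should include Dixon medium to check viability, and ox bile at 2 g/l with Tergitol as a strong positive control.
7. The plate should shake at 33°C for 72 hours with hourly OD600 readings. Each supplement needs its own cell-free blank subtracted, and microscopy should distinguish yeast from palmitic acid aggregates.

A sound run will show clear Tergitol-only wells, comparable growth on the two acids, better growth with bile, and recovery in Dixon after roughly a day. Recovery without growth on palmitic acid points first to the carrier. Neither acid should be dropped on the strength of the present file.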